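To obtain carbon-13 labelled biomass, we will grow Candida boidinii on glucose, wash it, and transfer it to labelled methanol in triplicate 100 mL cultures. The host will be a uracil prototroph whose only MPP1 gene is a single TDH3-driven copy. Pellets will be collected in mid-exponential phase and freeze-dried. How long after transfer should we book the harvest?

The schedule assumes that a housekeeping promoter can stand in for one that surges when the food changes. If it can't, the regulator it drives runs short, and so do the enzymes needed to use that food. Here too little Mpp1 means weak expression of alcohol oxidase and dihydroxyacetone synthase, and wasted label. With one TDH3-driven copy, this yeast doesn't grow on methanol, so there is no harvest time to book.

1. Use native-promoter MPP1 if possible, and certainly if the response to methanol concentration matters.
2. Otherwise, compare one to three verified copies with that strain, including induced MPP1 transcript levels. Expect even three to grow slowly.
3. Run a pilot on unlabelled methanol for several days.
4. Track formaldehyde by mixing supernatant 1:1 with Nash reagent, incubating for 30 minutes at 30°C, and reading at 410 nm.
5. Book the harvest from the curve of a strain that matches control growth and clearance.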